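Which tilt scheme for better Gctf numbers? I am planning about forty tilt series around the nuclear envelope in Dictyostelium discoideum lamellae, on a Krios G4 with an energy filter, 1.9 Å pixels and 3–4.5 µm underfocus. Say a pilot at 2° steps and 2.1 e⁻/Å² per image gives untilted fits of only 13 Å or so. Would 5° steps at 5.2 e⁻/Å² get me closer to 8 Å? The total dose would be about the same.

No. You would get a better confidence score and about the same fitted resolution. That is how untilted images of these lamellae behave from roughly 1 to 9 e⁻/Å². Your 5° scheme would also increase alignment residuals and make ribosome template matching worse.

The thing to look at is how thick the lamella is at each position, because thinner areas fit further. Your pilot will contain all you need. Run Gctf on the motion-corrected image in which the stage cancels the pretilt, and note resolution as well as score. Align by patch tracking, reconstruct, and measure between the two lamella surfaces in IMOD. Then plot resolution against thickness for positions of similar defocus. Expect a loose trend, since thickness accounts for around a third of the variation at your pilot dose.

Include a few thinner lamellae in your next batch as a trial, as milling down a poor area might not cure it. Put the forty series where the envelope crosses areas that are already thin, and run them dose-symmetrically over ±60° from the pretilt, in 3° steps at about 3.2 e⁻/Å².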